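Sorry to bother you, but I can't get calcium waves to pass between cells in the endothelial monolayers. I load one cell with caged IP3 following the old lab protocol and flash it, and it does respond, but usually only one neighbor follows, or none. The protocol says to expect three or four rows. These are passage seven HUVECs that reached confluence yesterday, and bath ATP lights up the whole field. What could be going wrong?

Most likely your monolayer is too young. One day after confluence, HUVECs may still be poorly coupled by gap junctions. The ATP response shows that their stores and receptors work, but doesn't test coupling. Try again three or four days after confluence, ideally alongside passage two to four cells, since passage seven may also be contributing.

The next possibility is too little IP3, because a dose that triggers the loaded cell may leave little for its neighbors. Use a fresh aliquot protected from light, allow about five minutes after loading, and try doubling the flash duration or cage concentration. The lamp may be weaker than when the protocol was written.

These waves can also travel partly by released ATP, so stop perfusion during the flash and image in serum-free saline.

The quickest way to separate these is to load Lucifer yellow into one cell, or scrape load a spare coverslip, and look after five to ten minutes. Little spread points to coupling, while good spread points to dose or flow. If older monolayers still don't pass dye, thaw an earlier vial.

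As a positive control, gently touch one cell with a pipette. A wave shows that the cells can signal to each other, although ATP alone can carry it.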